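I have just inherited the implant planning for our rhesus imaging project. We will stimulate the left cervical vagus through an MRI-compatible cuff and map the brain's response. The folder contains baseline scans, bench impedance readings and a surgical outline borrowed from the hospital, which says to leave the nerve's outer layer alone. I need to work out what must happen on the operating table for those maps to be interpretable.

First I must get the sympathetic trunk off the vagus, even if that means opening shared epineurium while protecting the fascicles. In rhesus they can touch or fuse, so following the hospital outline could leave me mapping both. Before closure I'll run 30-second trains, with the animal breathing unaided on propofol, because slowing takes about 15 seconds to start. I want respiration repeatedly down by over 20% and the pulse nearly steady. A faster pulse is only a tentative sign of sympathetic capture, so I'd examine the cuff, reposition it and repeat.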